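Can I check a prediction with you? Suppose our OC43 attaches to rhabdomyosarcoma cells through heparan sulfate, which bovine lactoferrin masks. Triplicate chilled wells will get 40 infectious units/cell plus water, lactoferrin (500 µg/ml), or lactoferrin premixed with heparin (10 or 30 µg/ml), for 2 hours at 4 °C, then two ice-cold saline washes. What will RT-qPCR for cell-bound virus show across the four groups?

At 4 °C virus can attach but entry is largely arrested, so the RNA remaining after washing should mainly report binding. On your model, lactoferrin lowers that signal by covering heparan sulfate, and heparin restores it by drawing lactoferrin away from the cells.

The main risk is that heparin could also act as a decoy for a virus that binds heparan sulfate, hiding the rescue. That depends on how much is left free. Your lactoferrin is about 6 µM, and assuming unfractionated heparin of roughly 15 kDa, the two doses are about 0.7 and 2 µM. That gives around nine and three lactoferrin molecules per chain, and each chain can probably hold a few. At 10 µg/ml the heparin should therefore be saturated with lactoferrin to spare, while at 30 µg/ml it should capture much or most of the protein and still be largely occupied. Strong decoy inhibition would be more likely at higher doses, although heparin-only wells would help explain any shortfall in rescue.

RT-qPCR also counts noninfectious particles and virus stuck nonspecifically to cells or plastic. With washed, intact monolayers and the same inoculum throughout, this should set a background floor without changing the order of the groups.

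I would expect the most viral RNA (lowest Ct) with water and the least with lactoferrin alone. Premixing with 10 µg/ml heparin should give a partial recovery, possibly a small one because plenty of lactoferrin remains free, and 30 µg/ml should give a larger recovery, towards the water control though not necessarily reaching it.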